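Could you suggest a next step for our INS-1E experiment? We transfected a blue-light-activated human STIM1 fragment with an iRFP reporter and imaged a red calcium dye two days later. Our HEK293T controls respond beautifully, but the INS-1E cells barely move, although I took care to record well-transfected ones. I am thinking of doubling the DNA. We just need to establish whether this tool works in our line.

Calcium responses to this kind of actuator can get smaller as expression increases when the cell has to supply all the Orai. HEK293T gives little warning, because nearly every expressing cell responds. You may therefore have selected your poorest cells, and extra DNA could make matters worse. The pattern comes from a single β-cell line, so test it in yours.

Prepare one dish with your present plasmid and another with the fragment and human Orai1 on a shared transcript, both at modest doses. Record every positive cell, however faint or unresponsive. Take F0 before the blue light and score (F − F0)/F0 roughly 100 seconds into stimulation. Plot the scores against iRFP and use a two-sided correlation test. Check baseline against iRFP too, as elevated resting calcium would depress the scores.

If dim cells outperform bright ones with the fragment alone, switch to the Orai1 construct once you have confirmed that its bright cells respond. Expect a fairly flat plot. If you are studying native Orai, reduce the DNA instead.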